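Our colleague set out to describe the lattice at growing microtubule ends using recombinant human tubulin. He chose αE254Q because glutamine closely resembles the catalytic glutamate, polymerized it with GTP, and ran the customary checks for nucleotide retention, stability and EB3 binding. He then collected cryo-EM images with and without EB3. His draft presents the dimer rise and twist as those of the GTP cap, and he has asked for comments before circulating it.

The sample needs to change before the draft can support that claim. Pure αE254Q passes all those checks while growing too fast, nucleating nearly three times too readily and forming curved microtubules, often with 12 protofilaments. Its expansion over GDP is only about half that of the best available mimic. Even a mild substitution is probably amplified when every subunit carries it.

His EB3 dataset offers no reassurance, because EB3 pulls pure Q and the better mimic to the same rise and also alters twist.

I recommend making Q the minority partner of αE254N, initially at 2 µM Q and 8 µM N in 1 mM GTP. N alone is slow and binds EB3 in bright and dim segments. A little Q removes these, whereas more than 30% restores curved growth.

To settle the proportion, he should record seeded growth at constant total tubulin with about 40 nM fluorescent EB3, taking small steps from 5% to 30% Q. Both pure mutants and recombinant wild type of the same isotypes belong in the series. A saturating exponential fitted to plus-end speed will locate the wild-type match, where microtubules must also be straight and evenly labeled.

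A concentration series fitted to v = (8 nm/13)(kon·C − koff) should then give kon around 4 per µM per second at 30 °C. For independent evidence, he should compare persistence length and nucleation with wild type, plotting inverse time to 10% of maximum turbidity against concentration and comparing slopes. He should also verify mostly 13 protofilaments in glycerol-free buffer and measure pellet composition by mass spectrometry against known blends.

Finally, he should calculate unsymmetrized maps of bare, 13-protofilament mixed microtubules, expecting about 2% expansion and GDP-like twist. The draft should call this a mimic, note its roughly threefold tighter EB3 binding, and acknowledge that no high-resolution native structure confirms it. The starting ratio applies to human α1B/βIII, so other tubulins or buffers require retuning.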